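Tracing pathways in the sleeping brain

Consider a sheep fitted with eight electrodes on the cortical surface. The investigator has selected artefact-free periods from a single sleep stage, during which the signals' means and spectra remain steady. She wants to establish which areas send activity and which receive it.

Linear measures such as partial directed coherence (PDC) are insufficient alone. A few nonlinear pathways can produce widespread fictitious connections that withstand phase-randomised testing.

Estimate the network again using partial mutual information on mixed embedding (PMIME), including every plausible delay and retaining positive scores. Compare edge counts and identities. Marked disagreement, with PDC much denser, puts the entire PDC result in doubt. It does not prove nonlinearity, because PMIME can mishandle coupling confined to sleep rhythms. Nonlinear, rhythm-specific coupling remains unresolved.

The literature is divided, so confirm performance on comparable synthetic recordings with known pathways.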